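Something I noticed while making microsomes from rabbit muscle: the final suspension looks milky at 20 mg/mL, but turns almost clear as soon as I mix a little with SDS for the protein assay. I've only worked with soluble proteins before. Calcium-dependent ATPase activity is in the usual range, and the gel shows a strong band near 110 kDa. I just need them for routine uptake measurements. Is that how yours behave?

Yes, that is exactly how muscle microsomes should behave. They are membrane vesicles large enough to scatter light strongly, so a 20 mg/mL suspension looks milky. SDS dissolves them into much smaller micelles and protein-detergent complexes, and the cloudiness disappears. With normal calcium-dependent ATPase activity and a strong band near 110 kDa, where SERCA runs, your preparation sounds ready to use.

The main difference from soluble protein is that uptake needs sealed vesicles. Keep detergent away from the working stock, and mix gently before sampling because the membranes can settle. Don't try to clarify the suspension by filtering or spinning it hard, as you would lose the material you want. Snap-freeze small aliquots in buffer containing about 0.3 M sucrose, store them at -80 °C and thaw each only once.

For uptake, a reasonable starting point is 20 to 50 µg/mL protein at pH 7 with 100 mM KCl, 5 mM MgATP and 5 mM oxalate, which traps calcium inside and keeps uptake linear for longer. Include a sample without ATP or with about 1 µM thapsigargin to define the background.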